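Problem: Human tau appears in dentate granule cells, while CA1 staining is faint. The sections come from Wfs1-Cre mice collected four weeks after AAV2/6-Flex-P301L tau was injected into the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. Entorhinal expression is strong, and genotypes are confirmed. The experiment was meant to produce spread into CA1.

Check injection depth before blaming leaky Cre. With this driver, DV −3.3 mm gives CA1-selective spread, but DV −3.7 mm gives the pattern you describe. Ask someone who has not seen the hippocampal results to locate each injection's center and ventral extent. Then compare CA1 and dentate tau-positive cell densities, keeping dorsal and ventral placements separate. If the injections sit ventrally, repeat at −3.3. The exact transition is not established, so test both depths with a Cre-dependent reporter and confirm that your chosen site sends axons to CA1 stratum lacunosum.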